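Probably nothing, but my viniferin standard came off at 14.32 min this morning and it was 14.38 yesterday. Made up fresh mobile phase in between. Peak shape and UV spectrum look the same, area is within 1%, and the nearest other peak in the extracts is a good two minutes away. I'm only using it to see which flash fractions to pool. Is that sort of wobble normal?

Yes, that's normal. A shift of 0.06 min is about 0.4%, easily explained by a fresh batch of mobile phase, and with the nearest peak two minutes away you won't confuse them. Go ahead and pool against this morning's standard.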